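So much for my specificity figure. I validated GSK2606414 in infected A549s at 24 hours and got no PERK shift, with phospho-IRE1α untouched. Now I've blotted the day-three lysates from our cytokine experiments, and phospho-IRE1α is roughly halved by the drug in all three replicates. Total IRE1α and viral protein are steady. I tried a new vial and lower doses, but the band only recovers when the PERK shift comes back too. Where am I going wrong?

You probably aren't going wrong. In A549s infected with Zika, GSK2606414 can spare phospho-IRE1α at 24 hours yet partly lower it at 48 and 72, and your infection may behave similarly. Your drop reproduces, survives a new vial and tracks PERK inhibition across doses, while steady total IRE1α and viral protein argue against protein loss or reduced infection. There may be no selective dose on day three, so I'd stop titrating. Your figure stands for 24 hours only.

Whether this is crosstalk between the branches or an off-target effect is unsettled. To separate adaptation from an acute effect, add the drug for only the last two to four hours of a three-day infection. If PERK is inhibited while phospho-IRE1α holds, that supports a slow, indirect effect.

Then see whether PERK knockdown or an unrelated inhibitor such as AMG PERK 44 reproduces the drop and the cytokine changes. This matters anyway, because GSK2606414 also inhibits RIPK1 at similar concentrations, as does GSK2656157. If neither reproduces the drop despite good PERK suppression, suspect an off-target effect and base your conclusions on the knockdown.

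Show PERK with phospho and total IRE1α at every cytokine time point, and report that both sensors are affected on day three. Measure XBP1 splicing to see whether IRE1 output falls too, provided vehicle-treated infected cells still show it, since splicing can fade while IRE1α stays phosphorylated. If the drug lowers it, an IRE1 RNase inhibitor such as 4µ8C will help establish whether that contributes to your cytokine changes.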